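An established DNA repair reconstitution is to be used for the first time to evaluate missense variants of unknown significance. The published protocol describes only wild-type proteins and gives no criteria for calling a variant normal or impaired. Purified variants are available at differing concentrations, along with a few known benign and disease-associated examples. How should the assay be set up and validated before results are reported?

Make the assay quantitative with wild-type protein, then calibrate it on known variants and fix the cutoffs before testing any unknowns. With only a few controls, results will count as supporting evidence at most.

1. Put the proteins on an equal footing. Measure concentration and purity on one stained gel against a standard, check partner stoichiometry and aggregation, and dilute to a common concentration in the same buffer so every reaction receives the same volume and total salt.

2. Find the sensitive range. Titrate wild type and run a time course, then choose conditions giving about a third to a half of maximal repair, because excess protein or long incubations hide partial defects. Confirm that 25% and 50% wild-type inputs give distinguishable signals. Check salt too, counting the protein stocks. In yeast mismatch repair, an ordinary 100 mM KCl can hide a defect that shows at 140 mM, possibly by stabilizing weakened interactions. Other systems may differ, so compare the known variants at the published salt and the highest that preserves wild-type activity. If a defect emerges, test unknowns at both.

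3. Control every run. Include wild type, a reaction lacking the tested protein, and a benign and a pathogenic variant. Subtract background, normalize to that run's wild type, and set acceptance limits beforehand.

4. Measure reproducibility. Use at least three runs on separate days and two independent preparations, since a bad preparation looks like a damaging variant.

5. Calibrate with blinded controls classified without relying on this type of assay. Under ClinGen guidance, at least 11 benign and pathogenic controls in total can support moderate evidence, while stronger evidence needs formal calculation of the odds of pathogenicity. Check for gene-specific rules too.

6. Define three categories. Call a variant normal when its confidence interval lies within the benign range, impaired when it lies within the pathogenic range, and otherwise indeterminate. If the control ranges overlap substantially, improve the assay first.

Retest impaired and borderline variants across a concentration series, which separates partial from complete loss. If more controls cannot be obtained, report percent activity with confidence intervals as research findings.

Reports should describe function under the stated conditions rather than declare pathogenicity. Purified proteins bypass splicing, cellular stability and localization, so a normal result needs a splicing assessment and ideally a cell-based assay before supporting a benign classification.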